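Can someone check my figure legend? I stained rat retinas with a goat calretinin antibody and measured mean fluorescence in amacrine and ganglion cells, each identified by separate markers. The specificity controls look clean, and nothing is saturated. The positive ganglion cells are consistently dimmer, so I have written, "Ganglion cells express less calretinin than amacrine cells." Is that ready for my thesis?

Best answer: That legend could turn poor detection into low expression. Even a specific antibody can understain one cell type in every animal, though nobody knows how often. Co-stain several retinas with a calretinin antibody from another host, preferably targeting a different epitope. For each rat, calculate the background-corrected ganglion-to-amacrine intensity ratio with each antibody. Keep your sentence if both ratios fall below one and their disagreement is small relative to that drop. Otherwise, write "less intensely labeled with this antibody," identify it, and acknowledge that abundance remains unconfirmed.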